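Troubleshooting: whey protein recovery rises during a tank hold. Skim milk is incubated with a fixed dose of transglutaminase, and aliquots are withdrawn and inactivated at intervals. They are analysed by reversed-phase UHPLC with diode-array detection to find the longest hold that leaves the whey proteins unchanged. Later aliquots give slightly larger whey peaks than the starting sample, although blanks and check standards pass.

The probable cause is cross-linked protein accumulating under the whey peaks, which clean standards cannot reveal. Monomer may be falling while the area climbs, so even a flat stretch of the curve does not establish a safe holding time. A different gradient may mislead too.

Run every time point on non-reducing SDS-PAGE beside enzyme-free milk with matching heat exposure. Treat progressive weakening of the whey monomer bands relative to those controls as modification, and choose the hold from calibrated band intensities. Without that independent separation, record whey protein survival as unverified.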